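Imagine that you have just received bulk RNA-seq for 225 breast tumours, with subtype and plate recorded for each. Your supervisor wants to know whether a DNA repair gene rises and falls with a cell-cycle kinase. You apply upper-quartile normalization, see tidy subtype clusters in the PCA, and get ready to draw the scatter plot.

Before you draw it, ask what normalization assumed: double the library, and every gene's count doubles. Many genes don't behave that way, even on one plate. After scaling, steep genes still rise with library size and flat genes now fall. Matching trends can fake a strong correlation, and opposing trends can bury one. Tidy clusters won't warn you.

So get each normalized gene's Spearman correlation with log library size, taken from filtered raw counts. About 95% should sit within ±2/√n, here ±0.13. If they do, and your pair shows no trend, carry on.

If not, correct gene by gene with RUV-III. Take log raw counts, Y. In every subtype-plate group of at least 12, average the three deepest libraries, then the three shallowest. Centre each pair, stack them, and call the top k right singular vectors α. Using housekeeping control columns, with Yc centred, compute W = Yc·αcᵀ(αc·αcᵀ)⁻¹. Now correlate in Y − Wα.

Use the smallest k that removes the trends and spares known biology. Anything confounded with depth may disappear too, so confirm on another platform.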